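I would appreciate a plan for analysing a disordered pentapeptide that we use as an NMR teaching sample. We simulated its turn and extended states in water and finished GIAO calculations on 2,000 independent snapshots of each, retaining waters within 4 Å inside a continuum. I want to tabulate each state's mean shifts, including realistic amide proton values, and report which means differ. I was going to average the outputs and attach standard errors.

Your plan is sound, and the waters should stay.

The case to worry about is one with only five or so snapshots per state. There, the accidental placement of water scatters the shifts enough to obscure most conformational differences. One would switch to continuum alone and tolerate amide proton shifts that are too low. You have 2,000 independent snapshots, which makes your standard errors twenty times smaller than five would give. You are averaging over the solvent much as the experiment does, while retaining the hydrogen bonds needed for realistic amide values.

Proceed in the ordinary way:

1. Confirm that the jobs converged and that both states used the same functional, basis and water selection rule.
2. Turn shieldings into shifts with δ = σ(reference) − σ + δ(reference), calculating the reference at the same level.
3. Find the mean and standard deviation s of every nucleus in each state. Include all atom types, since type does not reliably indicate which will respond.
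4. Report each mean with its standard error, s/√2000.
5. Report each difference with its standard error, √[(s_A² + s_B²)/2000]. Differences beyond three standard errors are reasonable candidates, although single snapshots from the two states may still overlap heavily.
6. Check whether those differences are large enough to measure. Your error bars describe sampling and leave out errors in DFT and the force field.
7. Run an empirical predictor such as SPARTA+ on the residues it covers. Such programs can rival DFT at separating states and provide a cheap second opinion.
8. Use your measured spectrum only to look for systematic offsets, because it averages over the entire ensemble.

Results with explicit solvent are not consistent from lab to lab, so test your own convergence. Plot running means and confirm that separate blocks of snapshots give the same differences within their uncertainties.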